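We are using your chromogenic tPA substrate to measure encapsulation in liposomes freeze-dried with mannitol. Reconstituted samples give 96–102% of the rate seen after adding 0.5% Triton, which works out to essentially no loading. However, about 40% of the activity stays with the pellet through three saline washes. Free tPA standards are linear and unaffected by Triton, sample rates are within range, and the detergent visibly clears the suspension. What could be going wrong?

Most likely your tPA is associated with the liposomes but accessible to substrate, even if enclosed. The Triton comparison measures only enzyme hidden from substrate, whereas pelleting counts anything that sediments. There are three main possibilities:

1. The membranes admit substrate, so enclosed tPA counts as external. Mannitol crystallises during freeze-drying and protects bilayers poorly, so small molecules may enter while protein stays inside. Use isotonic assay buffer and compare the Triton effect before and after drying. If you need tighter membranes, try trehalose or sucrose, although this can reduce echogenicity.
2. The tPA is bound to the outer surface. Add free tPA to reconstituted empty liposomes, incubate for 30 minutes and wash as usual. Similar pellet activity supports binding. Washing with 0.2–0.5 M arginine may remove it, though it can also stress the vesicles osmotically.
3. Aggregated tPA is pelleting, since it is poorly soluble in neutral saline. Process a lipid-free sample identically. If its pellet is active, keep arginine in your buffers.

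Substrate access varies between preparations, so check yours first with PAI-1, which is too large to follow substrate inside. Incubate intact and Triton-lysed samples for five minutes with and without a two- to fourfold molar excess of active PAI-1, then assay. The percentage of intact activity that survives estimates encapsulation, provided more PAI-1 does not lower it and both lysed samples and matched free tPA are almost fully inhibited. If little survives, run the empty-liposome and lipid-free controls.

Meanwhile, report 40% as pellet-associated activity, provided the pellet, supernatant and washes add up to the starting total.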